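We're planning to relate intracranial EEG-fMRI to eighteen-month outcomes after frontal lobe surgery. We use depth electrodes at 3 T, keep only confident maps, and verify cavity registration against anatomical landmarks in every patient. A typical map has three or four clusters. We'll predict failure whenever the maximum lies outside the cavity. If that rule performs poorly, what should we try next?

Most people would blame misregistration, but your landmark checks already address that.

I would look at how much "outside the cavity" covers. Whenever a category combines members that show an effect with members that don't, the overall effect shrinks. Zebrafish researchers meet this when measuring gene editing on injected plasmid: whole embryos give low values, probably because unedited copies in the cytoplasm are counted along with edited ones in nuclei.

Your equivalent of the nuclei is the set of maps with no significant cluster resected, where poor outcomes concentrate. Mixed in are patients who lost a weaker cluster, and they often do well. Contacts suppress signal within about 1.75 cm at 3 T, which may push the important activation into second place. Your rule would then be too pessimistic.

Next, sort the maps four ways: peak resected; peak outside but within 2 cm, with its cluster overlapping the cavity; only another cluster resected; and no cluster resected. Compare the first and last by Fisher's exact test on Engel I–II versus III–IV. Report both middle categories as indeterminate, since the evidence doesn't justify calling them favourable. Not every group finds this pattern, so tabulate their outcomes separately, and see whether the resected secondary clusters sit near contacts.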